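Fluorescent lipid probes are supposed to reveal when a drug binds a membrane lipid, by being displaced. In yeast, my reading says, neomycin can leave the probe undisturbed despite being active, probably because the probe keeps the lipid to itself.

Likewise, the DNA-detecting enzyme Cas12a responds sluggishly amid unrelated DNA, probably because it is detained at partial matches while the real target waits. Either weak response could be misread unless I asked who else was using the resource.

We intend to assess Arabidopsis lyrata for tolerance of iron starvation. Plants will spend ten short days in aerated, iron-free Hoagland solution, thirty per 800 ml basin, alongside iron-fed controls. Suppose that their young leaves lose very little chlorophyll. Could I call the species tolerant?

Again I'd be interpreting a weak response where many users split one resource. Neighbours replace the probe and the stray DNA, while dissolved metals replace the lipid and the enzyme. In A. thaliana such crowding preserves greenness, so I suspect that I could be crediting the species with an effect of the basin.

Chlorosis in A. thaliana probably owes something to manganese and zinc arriving through the induced iron-uptake route, and crowded plants take in less of each. Before claiming tolerance, I'll run both species at two and thirty plants per basin, keeping both metals at full strength, and measure leaf chlorophyll, manganese and zinc. I'll make the claim only if lyrata stays green at 400 ml per plant while thaliana yellows.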